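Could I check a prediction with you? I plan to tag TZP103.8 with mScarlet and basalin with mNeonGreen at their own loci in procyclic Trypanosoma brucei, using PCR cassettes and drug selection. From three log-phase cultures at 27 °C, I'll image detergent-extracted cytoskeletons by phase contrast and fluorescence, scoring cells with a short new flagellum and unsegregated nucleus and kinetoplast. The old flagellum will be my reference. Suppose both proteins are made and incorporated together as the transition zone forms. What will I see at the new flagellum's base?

Incorporation puts a protein in place, but its tag becomes visible only after the chromophore matures. The relevant comparison is therefore between each tag's maturation time and the age of the new transition zone.

The procyclic cell cycle lasts roughly nine hours, and a cell with a short new flagellum probably built that transition zone within the last hour or two. mNeonGreen matures in roughly tens of minutes. Original mScarlet has a half-time of roughly two hours or more at 37 °C, and is likely to be slower at 27 °C. For the delay to be harmless, TZP103.8 would need to wait several hours in a precursor pool, but here it is made as the structure forms. Most of its mScarlet will therefore still be dark.

The old flagellum does not control for this, because its transition zone is at least a cell cycle old and both tags have had time to mature. Selective loss during detergent extraction is a smaller concern, since both proteins are taken to be incorporated into the structure.

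The new flagellum's base will most likely show clear green basalin with faint or undetectable red TZP103.8, while the old base shows both. Red should strengthen as the new flagellum lengthens, falsely suggesting that TZP103.8 arrives later. To test the true order, swap the tags, which should make the lag follow mScarlet, or detect the fusions by immunofluorescence, which needs no mature chromophore. Faster mScarlet-I would reduce the lag without necessarily removing it.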